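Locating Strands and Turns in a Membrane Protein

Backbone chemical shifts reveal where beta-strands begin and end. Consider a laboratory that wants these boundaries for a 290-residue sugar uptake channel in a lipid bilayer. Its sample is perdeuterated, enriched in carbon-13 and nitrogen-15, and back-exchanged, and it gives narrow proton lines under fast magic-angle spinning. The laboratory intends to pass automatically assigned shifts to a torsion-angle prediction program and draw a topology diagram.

The diagram can be no more complete than the assignment beneath it. Conventional 3D spectra associate carbon shifts through a common amide peak. With nearly 300 residues, even narrow amide peaks overlap, and similar carbon shifts suggest several possible neighbors. Automation may assign only about one residue in four, too few to define most strands.

The decisive measure is to plan for eight spectra, comprising the conventional six and one complete linking pair. This can raise coverage to around half, whereas further spectra tend to contribute little.

Begin with (H)CANH and use short acquisitions to judge the cost of the longer experiments. Keep all five of its usual companions: (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

Where sensitivity is sufficient, add 4D (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling to save time. The first joins an amide to its own CO and CA, and the second joins it to those of the preceding residue. Alternatively, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which join it to N(i−1) and N(i+1), respectively.

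Next, describe the experiments in the FLYA library. Set the proton tolerance to 0.07 ppm and the heteronuclear tolerance to 0.4 ppm, and perform ten runs with a population of 50 and 15,000 iterations. Keep shifts with at least 80% agreement. Count only segments of two or more residues in which each has at least two backbone atoms assigned.

Repeat with subsets of the peak lists, and turn to manual extension when coverage stops climbing appreciably. This check matters because the expected gains rest on sparse evidence, which does not show that either pair uses time more efficiently.

Finally, confirm every automated segment in the spectra, preferably the 4Ds, since a confident assignment can still be wrong. Predict torsion angles from the confirmed shifts, and leave a strand boundary undetermined wherever it falls in an assignment gap.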